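How can a gene be blamed for something it never did? In fly larvae, Gal4, a protein used to switch on introduced genes in muscle, can itself shrink responses to single packets of nerve transmitter, for unknown reasons. A comparison with ordinary larvae charges this to the introduced gene. Any control that omits the carrier along with its cargo invites that mistake.

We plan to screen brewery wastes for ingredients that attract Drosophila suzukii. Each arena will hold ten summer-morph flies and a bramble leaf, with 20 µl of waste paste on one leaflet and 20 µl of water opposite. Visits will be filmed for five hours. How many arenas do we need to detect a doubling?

Before calculating, ask what is being doubled. The reference lacks both the ingredients and the body that carries them, so any response to that body will be counted as a response to its contents.

| Role | Larval muscle | Arena |
|---|---|---|
| Cargo | Introduced gene | Waste ingredients |
| Carrier | Gal4 | Raised, moist lump |
| Control lacking both | Ordinary larvae | Water |
| Control keeping the carrier | Gal4 alone | Plain agar |

These flies can visit plain agar several times as often as water. A worthless waste could therefore clear your threshold, and extra arenas would only make it more convincing.

Size the experiment for waste against agar instead. Try 20 µl droplets of 1–2% agar in water, confirming without flies that they stay raised for five hours. Pilot each waste directly against this blank, and calculate replication from the spread of the within-arena differences. Budget separate agar-versus-water arenas to measure the blank's own appeal, but don't borrow their counts for the calculation, because agar can draw far fewer visits beside food.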